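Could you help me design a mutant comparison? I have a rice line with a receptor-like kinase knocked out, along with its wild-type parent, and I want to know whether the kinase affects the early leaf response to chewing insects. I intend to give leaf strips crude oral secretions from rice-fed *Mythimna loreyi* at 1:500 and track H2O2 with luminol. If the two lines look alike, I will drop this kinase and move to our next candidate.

Two flat traces would be no reason to drop it. Your crude secretions weaken luminol's light even at 1:500, so the lines could look alike while making different bursts. Water controls lack that interference and won't expose it.

Dialyze the secretions with a 3.5 kDa membrane and add the retained material at a final 1:100 to strips rested in sterile water. Include water-treated strips of each genotype, and read beforehand and at one, three and five hours. Ordinary rice may respond only weakly, so judge the kinase once at least one line rises clearly above its water control.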